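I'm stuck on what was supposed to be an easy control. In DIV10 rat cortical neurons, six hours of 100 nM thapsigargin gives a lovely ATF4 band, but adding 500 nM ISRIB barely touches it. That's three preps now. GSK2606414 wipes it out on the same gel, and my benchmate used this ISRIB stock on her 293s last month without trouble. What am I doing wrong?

Probably nothing. In rat cortical neurons under these conditions, ISRIB can partly restore general translation while barely lowering ATF4, even though it suppresses ATF4 in 293s. GSK2606414 blocks PERK itself, so it reverses both. More ISRIB is unlikely to help.

This may not hold in every culture, so check with the next prep:

1. Pulse sister wells with puromycin for the last ten minutes, including a cycloheximide control. If translation partly recovers while ATF4 stays high, ISRIB is working. Don't judge it by phospho-eIF2α, which should stay up or even rise.
2. Rule out precipitation since last month. Warm the stock until clear, mix it quickly into warm conditioned medium, and test it on your benchmate's 293s the same day. If it fails there, make fresh stock.
3. Co-stain ATF4 and MAP2. Expect ISRIB to lower nuclear ATF4 in glia much more than in neurons.
4. Strong stress can also overwhelm ISRIB, so titrate thapsigargin at 3, 10, 30 and 100 nM, with and without 200 nM ISRIB, harvesting at two and six hours. Suppression at lower doses or the earlier time supports saturation. Keep vehicle and GSK lanes.

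Use translation as your ISRIB readout, or a milder condition if one gives a clear, ISRIB-sensitive band. To suppress ATF4 under the original treatment, use GSK2606414 as your control, adding PERK knockdown if the claim is central because the compound also inhibits RIPK1.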